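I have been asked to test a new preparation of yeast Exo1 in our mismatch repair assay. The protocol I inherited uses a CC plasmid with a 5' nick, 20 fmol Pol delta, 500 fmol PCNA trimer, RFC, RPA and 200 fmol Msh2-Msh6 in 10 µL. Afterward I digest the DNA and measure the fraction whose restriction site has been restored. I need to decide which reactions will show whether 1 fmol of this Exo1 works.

Cut DNA arises here by two routes. One is nuclease-supported repair, and the other is Pol delta displacing the nicked strand past the mispair. The second leaves a flap, so I can recognize it by one slow fragment beside a normal one.

My first thought was to subtract a polymerase-only lane, but that background is not constant. Msh2-Msh6 suppresses displacement by interacting with PCNA, even without binding the mispair. My ratio of Msh2-Msh6 to PCNA trimer is 200/500 = 0.4, so I expect only partial suppression. I will try 290 fmol PCNA and 380 fmol Msh2-Msh6, giving about 1.3, and titrate around that because the threshold may shift with conditions. Pol delta can stay as it is.

I will run the polymerase mix alone, with Msh2-Msh6, with Exo1, and with both. Msh2-Msh6 should nearly empty the lane, and active Exo1 should bring back two normal-sized fragments. That recovery is my measure of activity, and I will log total cut and mature product separately. Extra PCNA should revive the empty lane, confirming suppression.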